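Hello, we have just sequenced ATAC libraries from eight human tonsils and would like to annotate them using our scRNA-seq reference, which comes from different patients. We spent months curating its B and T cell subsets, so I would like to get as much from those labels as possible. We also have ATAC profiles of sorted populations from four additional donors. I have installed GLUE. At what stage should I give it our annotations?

Bring them in after integration. Although your labels are good, training GLUE to predict them is likely to reduce ATAC accuracy, even for subsets found in both assays. Most other integration methods gain nothing either.

Build the embedding unsupervised, fit a 30-nearest-neighbor classifier on its RNA cells, and predict the ATAC identities.

Your sorted populations can reveal whether tonsil is an exception. Select a label-loss weight with two donors, then challenge the zero-weight model on the others, keeping seeds and readout unchanged. Accept supervision only if mean shared-type recall rises beyond run-to-run fluctuation.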